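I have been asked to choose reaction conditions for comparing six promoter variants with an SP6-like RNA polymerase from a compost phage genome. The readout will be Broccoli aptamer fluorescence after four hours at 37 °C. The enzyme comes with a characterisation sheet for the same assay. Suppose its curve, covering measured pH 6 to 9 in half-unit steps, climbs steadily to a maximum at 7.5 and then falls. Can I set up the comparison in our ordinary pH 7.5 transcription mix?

Each point on that curve comes from a separate reaction in which the enzyme makes aptamer and a bound dye reports it. The curve therefore tells me about the pH values actually sampled, and a narrow peak can hide between them.

That matters for some mined relatives of T7 and SP6. They give about two to six times as much aptamer fluorescence at pH 6.5 as at 7.5, with most of the extra signal gone by 7. If the sheet listed only 7.5, stopped at neutrality or jumped from 6 to 7, I would run 6.5 before choosing anything.

Here, though, half-unit steps starting at 6 include 6.5 itself. On this curve, that reaction is dimmer than the one at 7.5, and the pH values are measured ones. The question is answered for this enzyme, and the acidic preference of some relatives is no reason to overrule its own readings.

I will make up the ordinary pH 7.5 mix, give each promoter variant the same amount of template and enzyme, and compare their fluorescence at four hours.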